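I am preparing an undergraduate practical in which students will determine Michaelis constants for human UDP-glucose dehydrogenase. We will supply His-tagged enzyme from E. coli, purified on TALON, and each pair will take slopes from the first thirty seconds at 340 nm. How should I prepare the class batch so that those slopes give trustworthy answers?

Most people would wash with salt, dialyze and check a gel. That leaves the inhibitor UDP-4-keto-xylose bound, so students would see a lag and a roughly doubled Km for UDP-glucose. It probably also accounts for a much greater rise in the NAD+ Km.

After your normal washes, flush the loaded column with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, containing no glycerol, until the 260 nm peak ends. Then elute with imidazole and dialyze. This eliminates inhibitor and lag without sacrificing activity, so make the whole class batch this way.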